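A measure that responds to two properties will flatter any group well supplied with the irrelevant one.

Consider games that assess cooperation by whether partners press buttons together after a cue. Very fast reactions naturally cluster, so two people racing independently can collect many wins. Haste is recorded as teamwork unless the scoring allows for it.

Similarly, ChIP-seq locates a protein by sequencing the DNA pulled down with it. Some regions contribute more DNA from the outset, probably because they fragment easily, and show peaks without extra protein. Processing all regions alike leaves the error intact, whereas sequencing the starting material reveals it.

Worked case.

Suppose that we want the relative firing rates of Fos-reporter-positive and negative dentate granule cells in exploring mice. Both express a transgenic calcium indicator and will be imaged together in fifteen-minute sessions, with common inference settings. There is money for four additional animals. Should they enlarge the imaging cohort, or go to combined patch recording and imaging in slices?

The comparison rests on a stand-in for the quantity wanted. If one population generates that stand-in more readily, its advantage persists at any sample size. Inferred rate is here the win tally or read count, while fluorescence per spike is the haste or ease of fragmentation. Should negative cells have that advantage, greater firing in positive cells could be mistaken for equality.

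Such an imbalance occurs nearby. In CA1 slices, Fos-induced pyramidal cells give smaller transients per spike despite similar kinetics and electrophysiology, so matching inferred rates suggest that they fire more or in a different pattern. The evidence is limited, and granule cells need their own test.

Choose the slices. Evoke known spike numbers, including bursts, in neighbouring cells of each class, and calculate g, the positive-to-negative ratio of integrated signal per spike. Where responses are approximately linear, divide the corresponding in vivo ratio of integrated ΔF/F per second by g. Where g depends on spike count, give a range of firing ratios.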